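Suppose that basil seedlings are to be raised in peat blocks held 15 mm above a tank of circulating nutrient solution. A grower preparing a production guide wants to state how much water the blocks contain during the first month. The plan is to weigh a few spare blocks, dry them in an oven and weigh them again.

Sort the blocks by how their roots meet the solution, and measure each group separately. Look before lifting anything, since wet roots can cling together as they are withdrawn. Record the gap and block height, and score each block as having no immersed roots, separate immersed roots, or a continuous wet bundle across the gap.

The reason for this care comes from chrysanthemum 'Euro' in 5 cm peat cubes, 1–2 cm above stirred solution in humid air. Roughly a fifth of such cubes hold under 30% water just after transplanting, while another fifth exceed 70% with bundled roots, which probably act as wicks. Age or root contact alone could also account for that contrast. Basil may behave differently, but a pooled average would conceal any similar spread, so it is worth checking.

Take spares from every group present soon after transplanting and again after establishment. Percent water by volume is 100 × grams lost on oven drying / block volume in cubic centimetres. In the production guide, give each group's frequency and water content, together with the days since transplanting.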